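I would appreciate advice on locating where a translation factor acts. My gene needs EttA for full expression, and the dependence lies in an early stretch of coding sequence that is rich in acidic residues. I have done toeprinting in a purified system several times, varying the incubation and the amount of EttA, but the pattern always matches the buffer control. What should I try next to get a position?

Try holding the ribosomes in place. Unrescued ones probably detach at that stretch, leaving no band for EttA to remove. The ATPase-deficient variant EttA-EQ2 can capture them there, even though it also arrests some at initiation. Compare buffer, active EttA and EQ2 on your original template and on one with the acidic residues changed to asparagine or glutamine. Begin at 5 µM, using less EQ2 if only the start band appears. Trust an internal EQ2 band only if neutralisation abolishes it. Experience with this is limited, so verify the position using reporter point mutants.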